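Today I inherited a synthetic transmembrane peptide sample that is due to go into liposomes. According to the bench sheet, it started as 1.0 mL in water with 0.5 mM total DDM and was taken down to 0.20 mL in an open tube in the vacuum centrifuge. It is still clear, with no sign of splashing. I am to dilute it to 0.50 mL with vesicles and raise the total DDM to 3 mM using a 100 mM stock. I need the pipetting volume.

My first thought is that a fivefold drop in volume gives five times the DDM. Is there any reason to distrust that here?

There would be if the liquid had been driven through an ultrafiltration membrane. Detergent can then escape into the filtrate to an extent that depends on the device and starting concentration, and comparing micelle mass with the cutoff won't predict it. I would need a retention factor for that particular concentrator.

This sample lost its water by evaporation, though. There was no membrane and no filtrate, and DDM is not volatile. Everything that went into the tube is still there, so the simple calculation holds.

I started with 0.5 mM × 1.0 mL = 0.50 µmol, which is now 2.5 mM in 0.20 mL. The recorded figure was total DDM, so it already includes whatever is bound to the peptide.

Allowing for the volume of the stock itself, I need (3 mM × 0.50 mL − 0.50 µmol) / (100 mM − 3 mM) = 0.0103 mL. I'll add 10.3 µL and carry on with the reconstitution.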